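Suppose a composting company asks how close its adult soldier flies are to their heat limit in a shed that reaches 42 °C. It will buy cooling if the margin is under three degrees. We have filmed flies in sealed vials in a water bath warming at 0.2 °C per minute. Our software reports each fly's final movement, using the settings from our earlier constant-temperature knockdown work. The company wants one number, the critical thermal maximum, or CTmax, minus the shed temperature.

Before you subtract, consider that this CTmax is more likely too high than too low, which would make the shed look safer than it is.

The software keeps the last signal above a noise threshold. It misses faint twitches, so under constant heat it can score knockdown far too early. You might therefore call our margin conservative. But warming water can produce bubbles and other artifacts that a static calibration misses, and just one detection after coma moves the endpoint. On a ramp, these probably outweigh the missed twitches. Temperature error equals ramp rate times timing error, so a bubble ten minutes late adds 2 °C. That could reverse the purchase.

So establish the direction of error on the ramp itself. First, film dead flies or empty vials through the whole ramp, see whether noise rises, and take the maximum signal as the threshold for this species and assay. Second, sum activity in bins of about 15 seconds, subtract the threshold, and set negatives to zero. The last positive bin is your endpoint. Third, plot activity against measured temperature. It should peak and collapse, and any endpoint well beyond the collapse sends you back to the video.

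Fourth, and most important, score some flies by eye from every assay and treatment. Calculate automated minus manual values, and test for a method effect and a method-by-treatment interaction. Fifth, score the last midline crossing, with observer and software following the same body point, and report how many flies never cross. Sixth, compare total distance moved. These two measures can expose group differences that last movement hides.

Now calculate the margin from the validated CTmax. Don't just knock off two degrees. The evidence is narrow and the cause is inferred, so there is no standard correction. Unchecked values often rank groups correctly, but this company needs an absolute temperature.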